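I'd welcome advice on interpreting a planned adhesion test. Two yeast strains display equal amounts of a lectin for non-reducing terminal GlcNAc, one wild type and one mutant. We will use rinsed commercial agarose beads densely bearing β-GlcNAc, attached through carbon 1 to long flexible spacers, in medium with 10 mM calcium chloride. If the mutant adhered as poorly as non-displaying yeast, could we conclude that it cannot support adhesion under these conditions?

A negative result with a probe for one terminal group depends on whether that group was available. Sites buried in a solid go undetected however much material you add. With untreated chitin beads, even a functional end-binding lectin can leave cells unattached, probably because the few chain ends are largely inaccessible. That is why chitin gets a partial chitinase digestion for this assay.

Your beads have no long chitin chains in which to lose the ends. Each sugar is tethered through carbon 1, leaving its non-reducing face free on a spacer, and many lie close together. Surfaces like this already supply accessible terminal GlcNAc.

So yes, with the wild type adhering alongside, you can read background attachment as a defect of the mutant under your conditions. Rinse the beads and run the comparison as planned.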